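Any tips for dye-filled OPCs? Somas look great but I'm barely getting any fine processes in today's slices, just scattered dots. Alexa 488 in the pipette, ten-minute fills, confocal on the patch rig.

I'd first suspect underfilling, with only the varicosities bright enough to see. Try 20 to 30 minutes with 100 to 200 µM Alexa 488, keeping access below about 25 MΩ and the laser off while you wait. Pick cells 30 to 50 µm deep, open the pinhole to 1.5 Airy units, and take 0.5 µm steps, since fine processes look like dots in single planes.

If the dots join up with time or in a projection, you're fine. If they swell or multiply, suspect damage. Beading after scanning calls for less laser, while beading from the outset with a depolarized cell calls for checking osmolarity and oxygenation or cutting fresh slices.

Keep approach pressure low to limit spilled dye, and add 0.2% biocytin so you can recover the arbor with streptavidin afterward.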